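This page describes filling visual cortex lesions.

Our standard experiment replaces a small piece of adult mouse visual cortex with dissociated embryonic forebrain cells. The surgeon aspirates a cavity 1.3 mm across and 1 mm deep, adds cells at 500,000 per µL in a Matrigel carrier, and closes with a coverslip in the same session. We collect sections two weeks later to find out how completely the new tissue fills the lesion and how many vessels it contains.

1. Combine 10 µL Matrigel with 40 µL medium on ice, and resuspend the pellet to the target density. Resist adding extra Matrigel as insurance. This 1:4 carrier gels in the lesion despite probably missing the textbook 3-4 mg/mL protein minimum, whereas 1:2 and 1:3 are prone to inconsistent fills with gaps at the host edge.
2. Copy the lot's protein concentration into your notebook, because stocks differ.
3. Wash the lesion until it no longer bleeds, normally 5-20 minutes, to keep blood out of the graft.
4. Add 1.33 µL, calculated from π × radius² × depth. Reserve another 0.5 µL, since the surrounding cortex soaks up fluid.
5. Delay closure for 10-30 minutes, as a fill that looks liquid early may still set.
6. Validate each lot at 1:3, 1:4 and 1:5, because support for the ratio is sparse and differs by lab. In the sections, judge area, reproducibility, gaps and uniformity. Assess vessels separately against the other hemisphere, as 1:5 may improve them while reducing graft size. If gaps persist despite gelling, try less Matrigel first.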